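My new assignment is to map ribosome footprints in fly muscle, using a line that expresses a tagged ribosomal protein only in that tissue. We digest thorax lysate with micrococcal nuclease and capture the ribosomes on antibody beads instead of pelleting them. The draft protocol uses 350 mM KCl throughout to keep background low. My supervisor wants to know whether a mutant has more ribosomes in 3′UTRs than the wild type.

The draft treats salt as a cleanup step, but it is also present while the nuclease works. Footprints in 3′UTRs tolerate high salt and are unusually easy to digest. I should expect a larger share at 350 mM than at 100 mM, and a smaller one after heavier digestion. They can survive affinity purification too, so the beads will not remove this dependence. Results from different labs are mixed, and I must measure the effect in our preparation.

1. I will split wild-type lysate between 100 and 350 mM KCl, with 5 mM magnesium and 5 mM calcium, keeping detergent and bead washes constant.
2. I will titrate nuclease in each, from about 100 units for 40–60 minutes at room temperature to sixfold more for 2.5 hours. Equal units need not mean equal digestion.
3. I will assess digestion from sucrose gradients, footprint lengths and the 18S rRNA read share, then divide 3′UTR reads by all mRNA reads. If the salt gap vanishes at matched digestion, slower enzyme activity is the likely explanation.
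4. I will choose one condition and match digestion between genotypes, since an underdigested mutant could mimic a phenotype. Mild digestion at 350 mM should retain the signal, though it is unsuitable for reading frames.
5. For genes with at least 100 reads, I will plot the 3′UTR share against 3′UTR length divided by transcript length. Length alone may explain over half the variation.
6. I will look for fragments shorter than coding footprints, with density fading gradually past downstream stop codons. That would argue against readthrough.
7. I will search peaks for binding-protein motifs and add foreign RNA before digestion to detect binding after lysis.

Even if a difference holds, I will call it ribosome-associated signal. It could reflect post-termination ribosomes or RNA stuck to ribosome surfaces, and surviving high salt does not show translation.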